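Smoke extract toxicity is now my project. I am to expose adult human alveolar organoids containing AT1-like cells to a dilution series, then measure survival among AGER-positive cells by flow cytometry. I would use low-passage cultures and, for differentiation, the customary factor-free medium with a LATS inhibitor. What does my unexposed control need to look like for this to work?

It needs enough living cells to show a loss, and that recipe gives small, vacuolated organoids before any smoke arrives. With the Wnt activator and growth factors left in, the inhibitor still induces AGER and growth carries on. I'll be testing a mixed culture whose recovered cells are chiefly transitional. Either way, digestion may run to 30 minutes and itself cost cells, so I must follow it under the microscope. I will use inhibitor in complete medium and establish live AGER-positive counts in unexposed domes before starting the dilution series.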